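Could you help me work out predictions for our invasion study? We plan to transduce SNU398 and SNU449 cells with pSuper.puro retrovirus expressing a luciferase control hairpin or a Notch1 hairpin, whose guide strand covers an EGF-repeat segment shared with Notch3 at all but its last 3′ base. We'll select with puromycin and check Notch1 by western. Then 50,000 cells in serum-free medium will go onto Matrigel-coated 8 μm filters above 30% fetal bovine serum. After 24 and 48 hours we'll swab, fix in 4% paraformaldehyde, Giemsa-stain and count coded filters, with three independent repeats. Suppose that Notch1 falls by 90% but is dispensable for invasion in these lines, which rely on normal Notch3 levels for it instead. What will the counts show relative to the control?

The guide matches Notch3 at every position except its last 3′ base, which contributes almost nothing to target recognition. The seed and central cleavage site pair perfectly, so this hairpin should silence Notch3 as well, probably substantially.

Since these cells need normal Notch3 levels to invade, expect fewer invading cells than in the luciferase control, in both lines and at both 24 and 48 hours. The size of the fall depends on how much Notch3 is lost. Alongside your 90% knockdown on the western, this would wrongly suggest that Notch1 drives invasion.

Blot for Notch3, and switch to two hairpins against sequences unique to Notch1. Those should leave counts at control levels.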